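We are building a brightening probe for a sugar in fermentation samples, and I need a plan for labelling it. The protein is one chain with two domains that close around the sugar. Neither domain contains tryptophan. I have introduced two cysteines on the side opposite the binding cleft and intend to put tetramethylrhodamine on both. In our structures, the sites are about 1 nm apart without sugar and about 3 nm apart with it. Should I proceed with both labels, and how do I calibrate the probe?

Proceed with both labels. A second dye is a liability when the dyes stay close enough to quench each other after binding, as may happen with a linker dye between two domains that a ligand pulls together. Such sensors are best started with one N-terminal dye beside the domain richer in tryptophan. Your sites move apart on binding, so quenching between the dyes is exactly what the sugar should release. With no tryptophans, there is also no richer domain to move forward.

Reduce the cysteines, remove the reducing agent, label with excess dye maleimide, and remove the free dye. Confirm double labelling by mass spectrometry, because singly labelled protein adds bright background.

Measure fluorescence without sugar (F0) and at saturation (Fsat), with a buffer-only addition as the control, and report Fsat/F0. Structures cannot guarantee the size of that response, so check it before running samples. Then titrate the sugar, fit a four-parameter logistic curve, and dilute samples into its steep region. Spike some samples with known sugar to check for interference from the broth.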